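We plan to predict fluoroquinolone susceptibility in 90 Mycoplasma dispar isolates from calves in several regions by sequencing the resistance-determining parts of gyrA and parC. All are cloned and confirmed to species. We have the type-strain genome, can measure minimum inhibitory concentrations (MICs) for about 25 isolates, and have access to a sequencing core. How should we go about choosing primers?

Most people would first worry about other respiratory mycoplasmas in the DNA, but your cloned, identified cultures take care of that.

The harder issue is that you have one reference for a diverse collection. Anything that works by binding a small feature can give a strong signal from one form while ignoring another. On blots of one tagged receptor, for example, an antibody against the HA tag shows a convincing immature band yet misses the more abundant mature form, for unknown reasons.

Your convincing band would be a tidy wild-type parC trace. If a substitution sat in a related gene that the primers couldn't bind, you would overestimate susceptibility. This happens in M. bovirhinis, where most Japanese isolates surveyed carry parC′, whose protein is only about 76% identical to ParC. Ser80 changes often occur there alone, so gyrA, parC and parC′ must be amplified separately, and a GyrA Ser83 change plus Ser80 in either homolog predicts low susceptibility.

For M. dispar this is only a suspicion, so check before ordering primers. Sequence genomes from several regions, including isolates with your highest MICs. Search them with ParC using tblastn and genetic code 4, keeping weak hits and distinguishing them from GyrA. Give gyrA and each ParC homolog its own primer pair, with 3′ ends on positions that distinguish the copies. Then test your calls against the MICs before borrowing the M. bovirhinis rule, and sequence the genome of any isolate with a high MIC but wild-type or unamplifiable parC.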